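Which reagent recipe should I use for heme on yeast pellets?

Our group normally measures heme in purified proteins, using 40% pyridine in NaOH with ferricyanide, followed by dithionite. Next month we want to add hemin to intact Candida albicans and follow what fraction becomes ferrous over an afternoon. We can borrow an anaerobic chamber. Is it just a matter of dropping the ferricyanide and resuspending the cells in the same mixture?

Drop the ferricyanide, but also cut the pyridine to 10% for the extraction. When these cells are extracted at 40%, the 557 nm ferrous peak grows as time passes, making them look better at reducing heme than they are. Extracts made at 10–20% change little.

Prepare 10% and 40% pyridine in 0.2 M NaOH on the day and deoxygenate both for an hour or two. Do borrow the chamber, because just a minute of air shrinks the peak.

This timing works, though it isn't necessarily optimal. Suspend each pellet in 600 µL of the 10% solution for 1–2 minutes and centrifuge at top speed. Take off 500 µL and add 125 µL of PBS plus 375 µL of the 40% solution, making 20%. Seal 900 µL in a cuvette while still inside, then collect four 500–600 nm scans within 15 minutes. Rescan after adding 10 µL of 0.5 M dithionite in 0.5 M NaOH.

Subtract blank and baseline, calculate 100 × A557 before dithionite / A557 after, and report how fast that percentage changes with incubation time.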